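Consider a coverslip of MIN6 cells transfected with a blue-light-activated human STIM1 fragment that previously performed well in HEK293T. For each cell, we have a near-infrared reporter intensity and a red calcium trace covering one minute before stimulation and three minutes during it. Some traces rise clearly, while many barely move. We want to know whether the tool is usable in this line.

Transfection gives each cell a different actuator dose, x, approximated by reporter brightness. Calcium enters through Orai, whose abundance, c, is set by the cell. The response is therefore R(x, c), and the coverslip mean averages over whatever doses were delivered.

Judging the tool by bright cells assumes that R never decreases with x. Yet raising x supplies no channels. Surplus actuator could interfere with them, or dark activity could inactivate them. Neither mechanism is established, but R can fall in HIT-T15, so its shape in MIN6 must be measured.

The procedure follows:

1. Compute R = (F − F0)/F0 near 100 seconds, with F0 taken before stimulation.
2. Plot R against x, including faint cells and nonresponders. Since either sign is possible, test the correlation two-sided.
3. Since F0 is the denominator, plot it against x too.
4. If R falls, lower x, or raise c by encoding human Orai1 on the same transcript.

With matching channel supplied, bright cells should recover and R should depend little on x. Strong responses under either remedy mean that the tool is usable.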